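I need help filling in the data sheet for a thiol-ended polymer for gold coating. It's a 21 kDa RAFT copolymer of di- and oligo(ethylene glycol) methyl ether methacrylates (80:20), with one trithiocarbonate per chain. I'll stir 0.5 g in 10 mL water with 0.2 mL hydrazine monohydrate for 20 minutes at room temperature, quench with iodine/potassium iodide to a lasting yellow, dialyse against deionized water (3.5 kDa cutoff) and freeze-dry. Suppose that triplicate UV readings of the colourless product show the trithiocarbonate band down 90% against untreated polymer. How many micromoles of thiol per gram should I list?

Don't list a thiol content from those UV readings. Expect free thiol to be close to zero with this preparation.

The tempting calculation is 1 g divided by 21,000 g/mol, or about 48 µmol of chain ends, times 90%, giving 43 µmol/g. However, that counts trithiocarbonate removed, and says nothing about whether the resulting thiols survived.

Your quench decides that. Iodine rapidly oxidizes thiols to disulfides, and a lasting yellow means it is in excess after consuming both the hydrazine and the accessible thiols. Much of the product is therefore likely to be disulfide-linked pairs of about 42 kDa, possibly with some further-oxidized ends or thiolactones formed by cyclization. Dialysis removes the iodine and its colour but reverses none of this.

For now, write "about 90% trithiocarbonate removal by UV (roughly 43 µmol/g of ends cleaved); iodine-treated; free thiol not determined." Ellman's assay will give you the actual thiol value, and size-exclusion chromatography before and after reduction will show how much is disulfide dimer.

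The material may still coat gold, because disulfides also chemisorb, although the rate and coverage can differ. If you need free thiol, reduce with TCEP, remove the TCEP under oxygen-free conditions, and list the Ellman's result for that material. Treat 43 µmol/g as the theoretical ceiling.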